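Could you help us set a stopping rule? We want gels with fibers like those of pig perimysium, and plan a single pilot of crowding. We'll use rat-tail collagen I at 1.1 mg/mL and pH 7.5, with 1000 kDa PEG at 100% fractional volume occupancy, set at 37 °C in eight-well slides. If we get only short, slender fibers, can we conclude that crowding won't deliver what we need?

Your rule would let one additive speak for a whole method, on the strength of a number that sounds like a maximum. Occupancy describes how much space the dissolved coils nominally fill. It says nothing about how readily other molecules move among them, so equally occupied solutions can support quite different growth.

In your pilot the growing structure is the collagen fiber, and the coils are exceptionally large. With this collagen, increasing PEG size at full occupancy shortens and thins the fibers. Greater viscosity may be responsible, although that isn't established. Short, kidney-like microfibers are the normal product at 1000 kDa, so your result would rule out only that formulation. Stopping there would cost you a method that works.

Keep the occupancy and change to 8 kDa PEG, which gives long, thick bundles comparable to perimysium. Falling back on 4 °C gelation won't match them, and uncrowded gels are finest of all.

Recalculate the dose in mg/mL as occupancy × M / (2.52 × R³). An occupancy of 1, a mass of 8000 g/mol and a hydrodynamic radius of 2.5 nm give about 200 mg/mL. Because the radius is cubed, try concentrations on either side too. Mix double-strength PEG equally with your neutralized, double-strength collagen, allow an hour at 37 °C, and rinse twice in PBS before judging the fibers.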